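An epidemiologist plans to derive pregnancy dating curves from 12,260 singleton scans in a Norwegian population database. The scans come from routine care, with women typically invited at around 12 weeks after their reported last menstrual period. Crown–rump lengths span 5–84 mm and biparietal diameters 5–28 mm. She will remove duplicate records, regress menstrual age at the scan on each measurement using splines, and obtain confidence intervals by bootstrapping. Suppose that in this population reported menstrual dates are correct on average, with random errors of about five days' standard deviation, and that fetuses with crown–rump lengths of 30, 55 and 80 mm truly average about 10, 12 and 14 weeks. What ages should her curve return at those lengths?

If menstrual dates are correct on average, it seems that the curve should return 10, 12 and 14 weeks. That requires the dating errors to average zero at each fetal size, however, and here the reported date also determines when the scan happens.

Consider what would happen if every woman attended at exactly 12 reported weeks. Fetal sizes would still vary, because some pregnancies would really be younger and others older, yet the regression would return 12 weeks at every length. Real attendance is more spread out, but the same pull remains. A 30 mm fetus will often belong to a woman booked near 12 weeks whose dates overstate its age, and an 80 mm fetus to one whose dates understate it.

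The size of the pull depends on how widely appointments vary relative to the dating error. As a rough approximation, the fraction of the true slope retained is the variance of reported age at scanning divided by that variance plus the error variance. With five-day errors and an appointment standard deviation of seven days, this is 49/(49 + 25), or about two-thirds. With a five-day appointment spread, it is one-half. The wide range of lengths shows that some scans occur well outside the usual time, but does not remove the clustering near 12 weeks.

Splines will faithfully fit this distortion, and bootstrapping 12,260 scans will put narrow intervals around it. She should model the booking process explicitly, or use pregnancies with independently known ages, such as IVF conceptions.

Her curve will therefore be too flat. For those illustrative appointment spreads, it should return roughly 10.7–11 weeks at 30 mm, 12 weeks at 55 mm and 13–13.3 weeks at 80 mm, overestimating age at the small end and underestimating it at the large end by about five to seven days.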